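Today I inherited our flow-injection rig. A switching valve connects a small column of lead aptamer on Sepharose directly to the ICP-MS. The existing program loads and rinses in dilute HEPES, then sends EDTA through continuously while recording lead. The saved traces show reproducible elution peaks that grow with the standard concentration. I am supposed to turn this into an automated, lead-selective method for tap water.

Those peaks might look just as good with unrelated DNA. Dilute HEPES lets backbone and support collect divalent metals, and plumbing the column into an instrument changes none of that.

My main change will be a carrier of plain 5 mM MgCl₂, pH 6.0, to suppress this binding. Samples must match it. For a 30 mg bed, I will program 5 mL of conditioning, a 1 mL injection and 5 mL of rinsing, all at 4 °C. Trimming the rinse for throughput would cost discrimination.

Lead leaves slowly, so I will deliver three 250 µL plugs of room-temperature 1 mM EDTA, pH 6.0, halting the pump seven minutes on each.

I also need a matching poly-T column, plus cadmium and cobalt readings throughout the cycle. I am aiming for about eight tenths of the lead from the aptamer and one tenth from poly-T, with competitors mostly gone before elution. Those are cartridge expectations, so I must verify them on this rig. Copper from household pipes will still come through with the lead.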